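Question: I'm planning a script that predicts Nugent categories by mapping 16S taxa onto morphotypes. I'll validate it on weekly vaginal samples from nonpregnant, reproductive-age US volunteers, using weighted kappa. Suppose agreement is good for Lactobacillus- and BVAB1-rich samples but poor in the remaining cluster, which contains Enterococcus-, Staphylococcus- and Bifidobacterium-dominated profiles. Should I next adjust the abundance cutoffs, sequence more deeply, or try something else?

Best answer: Look at where the errors would be sitting: in a leftover group whose members the target scale wasn't built to describe. When a conversion fails only there, its assumptions are more suspect than its precision. Refining the inputs tends to preserve the error, and retuning the whole model can spoil the cases it already handles.

Your script gives four points for absent lactobacilli and none for cocci. It will therefore call the Enterococcus and Staphylococcus samples intermediate, which is usually too high. You could pay for more reads and get the same predictions, or wrongly decide that your slide reader is unreliable.

Those two community types most often score 0–3. Readers may be counting other Gram-positive cells as lactobacilli, or read proportions may poorly reflect cell numbers, but neither explanation has been tested. You can't count on the score climbing as the Lactobacillus fraction falls.

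Replace the leftover cluster with subtypes assigned against VALENCIA centroids. Enterococcus goes in IV-C2, Bifidobacterium in IV-C3 and Staphylococcus in IV-C4. Have the script predict from each subtype's observed, blinded scores, starting with 0–3 for C2 and C4 and letting C3's own slides determine its entry. Then test it on women excluded from that table, since weekly samples from one volunteer aren't independent confirmations.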